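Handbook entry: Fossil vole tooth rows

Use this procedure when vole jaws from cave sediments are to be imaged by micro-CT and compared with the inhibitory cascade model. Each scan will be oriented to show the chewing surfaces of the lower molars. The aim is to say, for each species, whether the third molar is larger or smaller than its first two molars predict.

1. Select complete rows, and record maximum length and width for every molar. Length alone could mislead: cotton mouse third molars exceed the cascade's prediction in length, yet fall short in length-times-width area. Whether voles do this has to be checked.
2. Multiply length by width for each tooth. Area ratios include width ratios, which need not follow length along the row.
3. Keep exactly the same jaws in both analyses, so that sampling cannot explain a disagreement.
4. Calculate D = (M3 − 2 × M2 + M1)/M1 for each individual, once from lengths and once from areas. This compares each measure with its own prediction, and a positive value means the third molar exceeds it.
5. We suggest bootstrapping individuals to get a 95% interval for each mean. An interval covering zero shows no clear departure.
6. State both directions, because neither measure is known to represent development better. If both intervals fall on one side of zero, give that direction and name both measures. Otherwise, enter two separate conclusions for that vole species.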